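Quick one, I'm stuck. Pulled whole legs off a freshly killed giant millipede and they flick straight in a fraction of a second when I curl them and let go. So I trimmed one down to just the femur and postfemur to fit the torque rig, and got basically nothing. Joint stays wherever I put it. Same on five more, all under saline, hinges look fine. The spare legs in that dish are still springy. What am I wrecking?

Most likely you're letting out the fluid that straightens the leg. A millipede's coxa narrows sharply at its base, so a pulled leg can apparently retain its haemolymph. Curling it then pressurises that fluid, which pushes the joints open on release. Your trimmed piece is open at both ends, leaving a perfectly good hinge with little spring of its own. The springy spares argue against bad saline or ageing.

The mechanism isn't certain, and a muscle or tendon spanning several segments would also go slack when trimmed. Flick test spares before and after each step, using a new leg for each cut, since repeated bending can itself slow recoil:

1. Bend only the femur/postfemur joint. If it stays put, the recoil may need several joints bent together, or come from other joints. Check a trimmed piece off the rig too, in case friction or glue is holding it.
2. Remove just the coxa. Slowing to several seconds points to pressure within the leg.
3. Slit the femur wall shallowly, away from the hinge. If recoil vanishes with the muscles intact, that favours fluid over lost anchorage.

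For the rig, I'd leave the leg whole, coxa included. Blot the femur, fix it to a pin with a speck of cyanoacrylate gel, resubmerge it and push on the postfemur at a measured distance from the hinge. Avoid squeezing the leg and hold the neighbouring joints at consistent angles, since both could change the pressure. If it won't fit, use a calibrated glass fibre as a force probe in the dish, or seal one end of a trimmed piece and cannulate the other at known pressures. Report whole leg torque as including any fluid contribution, with your open pieces as the elastic baseline.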